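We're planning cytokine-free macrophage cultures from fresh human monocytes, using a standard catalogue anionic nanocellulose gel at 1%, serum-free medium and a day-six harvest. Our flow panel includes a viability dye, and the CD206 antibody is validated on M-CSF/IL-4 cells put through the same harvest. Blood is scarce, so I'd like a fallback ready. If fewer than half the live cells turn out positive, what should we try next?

Best answer: Many people would question the staining, but your validation already covers that.

I'd look at the ingredient that you've identified only by its charge. When a label covers several chemistries, you can spend months adjusting amounts while never changing the one thing to which the cells are sensitive. Catalogue anionic nanocellulose is typically carboxylated, and about 40% positive is normal for it. You could waste your blood troubleshooting a culture that's behaving as expected.

Check the data sheet, and if it says carboxylate, switch to phosphate. At similar stiffness and substitution, that gives around 80%. Don't grab just any other anion, because sulfate gives around 25%. Why they differ is unresolved, and only one phosphorylated material supports this, so confirm yours beside the cytokine control.

Buy it at 0.5% and avoid thinning it with medium. Stir one volume of 10× PBS into 19 of autoclaved gel, then add one volume of concentrated cells to 20 of that.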